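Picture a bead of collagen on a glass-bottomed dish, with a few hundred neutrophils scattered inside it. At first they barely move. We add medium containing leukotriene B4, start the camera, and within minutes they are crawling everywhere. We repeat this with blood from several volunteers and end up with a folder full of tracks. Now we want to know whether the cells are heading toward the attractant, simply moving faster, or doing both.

Judge direction against attractant-free and reversed droplets, and use droplets with attractant on both sides to measure speed. Each volunteer therefore supplies four conditions: attractant outside, nowhere, inside, and on both sides.

Why not just subtract the outward movement in that last condition? Because adding equal concentrations does not ensure equal free concentrations. Collagen may hold some attractant, leaving a faint gradient in the same direction as your test. Subtract the resulting drift and you subtract part of your answer. Half a micron per minute is only a tenth of a good response, but it could be half of a weak one.

So, choose a single window from pilot movies, remembering that the response can crest near five minutes and wane after ten. Film everything at one frame interval, with stationary beads embedded to reveal jitter. Very rapid frames exaggerate speed, and widely spaced frames hide turns.

For each frame, average the change in the cells' distance from the center and divide by the interval. That is outward velocity. Average step length divided by the interval is speed, and velocity over speed is the chemotactic index.

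Without attractant, velocity should be about zero. Subtract it from the outside-only velocity to get chemotaxis, with confidence intervals across volunteers. Subtract attractant-free speed from both-sides speed to get chemokinesis. Inside-only droplets should give inward movement, though their different exposure history means it needn't be equally strong.

Resting cells cannot expose artifacts that require crawling, so also spin stimulated tracks randomly around their origins, away from the rim. Your real velocity should beat that randomized distribution.

Finally, show the both-sides drift separately. If it is outward, subtracting it gives a conservative estimate, and finding no difference doesn't exclude chemotaxis. Our evidence here is slim: adsorption is untested, and consumption or edge effects could contribute. Measure your own drift. If there is none, or free attractant is demonstrably even, subtraction is fine.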